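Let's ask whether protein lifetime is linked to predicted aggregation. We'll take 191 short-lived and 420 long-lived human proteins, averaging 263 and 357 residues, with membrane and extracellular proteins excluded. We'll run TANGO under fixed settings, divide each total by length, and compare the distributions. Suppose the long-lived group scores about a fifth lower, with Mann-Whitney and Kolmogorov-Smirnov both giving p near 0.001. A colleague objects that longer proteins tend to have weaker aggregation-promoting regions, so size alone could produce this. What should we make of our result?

Your colleague's mechanism is reasonable, so let's follow the score and see how much it could explain. We start with sequences, and TANGO assigns each residue an aggregation propensity based mainly on its local neighbourhood. Most of the total comes from short hydrophobic stretches, which score about the same whether the chain has 263 or 357 residues. Excluding membrane and extracellular proteins removes most of the transmembrane segments and signal peptides that could otherwise dominate the totals.

Dividing by length then removes the simple effect of having more sequence. What survives is any tendency for longer proteins to have sparser or weaker stretches, which is your colleague's point. Neither statistical test separates that from lifetime, so its size matters.

The long-lived proteins are about 1.36 times as long. For that alone to lower the per-residue score by a fifth, the score would have to fall roughly as length to the power of −0.7. Doubling a protein's length would then cut its score by about 40%, and the extra 94 residues in your long-lived group would carry only about a quarter of the usual aggregation load. That is implausibly steep for ordinary intracellular proteins. A gentler trend, say a 10% fall per doubling, would explain only about 4 to 5 percentage points of your 20. These are rough calculations from means, but the gap is wide.

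The final number also leaves out folding, abundance and chaperone protection, so it describes intrinsic sequence propensity, which need not match aggregation in cells.

I would take the result as a real, modest association: long-lived proteins have lower predicted aggregation propensity per residue, and size alone is unlikely to explain it. Comparing within length bins, or adjusting for log length, would answer your colleague directly, and I expect most of the difference to remain.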